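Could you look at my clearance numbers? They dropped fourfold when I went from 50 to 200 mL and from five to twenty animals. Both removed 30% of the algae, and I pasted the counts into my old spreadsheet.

My best bet is that the spreadsheet still has 50 mL as the volume while dividing by twenty animals, which would give exactly a fourfold drop. I can't see the sheet, but both setups have 10 mL per animal and both removed 30%, so their clearance per animal should be identical if they ran for the same time.

Clearance is (V/N) × ln(C0/Ct)/t, where V is the volume in mL, N is the number of animals, C0 and Ct are the starting and final concentrations, and t is in hours. For both runs, that is 10 × ln(1/0.7)/t, or 3.57 mL per animal divided by the duration. A four-hour run, for example, gives 0.89 mL per animal per hour.

Work that out for your own duration to see which result is wrong, then check these in order:

- The old volume may be typed into the formula or drawn from a cell you didn't update. Click on the result and make sure it uses 200.
- The sheet may divide by animal number twice, once in the volume per animal and again at the end. Remove the second division and recalculate the older results too, since they would also be wrong.
- The time entries may differ. Correct any mistake, but if the larger trial really took four times as long to remove 30%, the drop is real. In that case, rerun both side by side with the same algae and similarly sized animals.

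If it's a spreadsheet error, your counts are still good and nothing needs repeating. Give volume, animal number and duration their own columns so each row uses its own values, and keep one hand-calculated row as a check. If you ran animal-free controls, use their final concentration in place of C0 to correct for algal growth.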